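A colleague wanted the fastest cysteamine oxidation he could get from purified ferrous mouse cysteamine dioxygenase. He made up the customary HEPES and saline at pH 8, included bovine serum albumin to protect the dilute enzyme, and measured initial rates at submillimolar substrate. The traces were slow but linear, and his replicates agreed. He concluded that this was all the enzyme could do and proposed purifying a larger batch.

His buffer is probably costing him most of the attainable activity. He should drop the albumin, which inhibits, and add glycerol to 55% by volume. Glycerol appears to encourage productive two-point binding of cysteamine to the iron, giving about seven times the plain-buffer rate at low substrate. A token amount does little, and sucrose or PEG-200 would slow the enzyme.

Because the evidence is sparse, he should measure hypotaurine formation at 0, 40 and 55%, with gentle aeration, matched standards and enzyme-free controls, then adopt the best level for all later runs.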